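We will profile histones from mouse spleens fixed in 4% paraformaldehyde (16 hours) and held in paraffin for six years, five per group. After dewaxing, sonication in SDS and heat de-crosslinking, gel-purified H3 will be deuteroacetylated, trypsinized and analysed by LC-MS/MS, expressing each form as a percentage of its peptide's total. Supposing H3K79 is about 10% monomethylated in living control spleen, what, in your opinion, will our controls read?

The step that matters most is fixation. Besides cross-linking, formaldehyde forms hydroxymethyl adducts and imines on lysine. Heat reverses much of this, but any imine that has been reduced, for example by formate, becomes a stable methyl group identical to the biological mark. Sixteen hours of fixation supplies the adducts, and six years in wax gives residual ones time to react. K79 is exposed on the nucleosome surface and mostly unmodified, so converting just a tenth of the unmodified pool would nearly double your 10%.

The later steps matter less. Dewaxing, SDS and sonication neither add nor remove methyl groups. Deuteroacetylation labels both unmodified and monomethyl lysine, so trypsin yields the same 73–83 peptide from each, with a probably modest difference in ionization. Residual cross-links and formylation, however, remove peptide from the forms you count and can shrink the denominator. Formyl can also pass for dimethyl unless you resolve their 0.036 Da difference.

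I expect your controls to read well above 10%, very roughly 20 to 40%, probably with extra dimethylation too. The exact excess needs measuring, and close agreement among the five spleens won't reveal it. Run fresh-frozen control spleen through the same workflow, and rely on frozen tissue for K79 methylation levels.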